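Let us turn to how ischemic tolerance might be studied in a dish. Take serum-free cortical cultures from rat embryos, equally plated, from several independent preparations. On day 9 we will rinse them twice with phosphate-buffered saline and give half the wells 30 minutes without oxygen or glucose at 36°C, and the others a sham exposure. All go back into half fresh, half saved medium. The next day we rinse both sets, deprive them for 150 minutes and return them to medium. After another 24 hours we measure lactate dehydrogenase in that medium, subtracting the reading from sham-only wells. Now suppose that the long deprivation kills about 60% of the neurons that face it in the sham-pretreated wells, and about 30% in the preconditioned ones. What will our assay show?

The LDH I finally measure starts inside cells, so I will follow it from day 9. Anything released by the pretreatment enters the overnight medium and is removed by the next day's rinses. It cannot inflate the final reading, but could the pretreatment kill enough neurons to leave a smaller pool and imitate protection?

If it killed a fraction f, the preconditioned signal relative to the sham-pretreated signal would be about 0.5 times (1 − f). A 10% loss would move the ratio only from 0.50 to 0.45. Producing a halving through depletion alone would require losing half the neurons. Thirty minutes is ordinarily sublethal in cultures this young, and it takes five times that exposure to kill 60% here, so I expect little loss. Besides, the supposed death rates already describe real protection among the neurons facing the insult.

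Next, any LDH released during the 150 minutes is left behind in the deprivation buffer. To distort the comparison much, a large and unequal share of the deaths would have to involve rupture that early. With an insult that leaves many survivors, most membrane failure follows over the hours after medium is restored. I therefore expect a modest loss of signal with little effect on the ratio.

From there, LDH accumulates in the collected medium, where it is reasonably stable for a day. Serum-free medium contributes little background, and the sham-only subtraction removes basal release and handling injury. Any glia largely survive this exposure and keep their enzyme.

I expect both deprived groups to read above the sham-only wells, with the preconditioned wells giving about half the background-subtracted LDH of the sham-pretreated ones. The assay will show the protection at roughly its true relative size, although absolute percentages of death would need a complete neuronal kill for reference.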